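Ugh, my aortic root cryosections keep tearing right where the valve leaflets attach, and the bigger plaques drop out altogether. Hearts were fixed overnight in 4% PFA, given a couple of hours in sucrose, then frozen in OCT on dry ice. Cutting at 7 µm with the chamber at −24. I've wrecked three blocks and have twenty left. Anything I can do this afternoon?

Try cutting warmer and thicker first: set the chamber to −18 to −20, let the block equilibrate for 30 minutes, and cut at 10 µm with a fresh blade. My best bet is that two hours of sucrose left the tissue underprotected, and −24 is making it more brittle. Practise on a wrecked block if any root remains.

- If the tissue chatters or cracks, it is probably still too cold. Warm the face with a gloved thumb for a couple of seconds and cut slowly and evenly. If plaque smears, go back down two degrees.
- If tears stay in line with one spot on the blade, move the blade along and check the anti-roll plate. If they follow the leaflet attachments, rotate the block 90 degrees.
- If you see holes in the sinuses on the block face, OCT never filled the root and the plaques are unsupported. Rub a little OCT into the face, freeze it and trim gently, repeating as needed.
- If plaques are present at pickup but vanish during staining, the problem is adhesion. Use charged slides, air dry for an hour and wash gently.

Checking an unstained section under the microscope will quickly separate cutting damage from staining losses. If you can borrow cryosection transfer tape, it is the best same-day rescue for fragile plaques.

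If the tissue still crumbles or looks spongy, stop and reprocess one block. Thaw it, rinse off the OCT in cold PBS, and leave it in 30% sucrose at 4 °C overnight or until it sinks. Tomorrow, give it an hour or two in 1:1 sucrose and OCT, ease the air out of the root in fresh OCT, and freeze in isopentane on dry ice. This won't undo existing ice damage, but it often improves cutting.

Keep the others at −80 until that one cuts well, and use one thickness for everything you quantify.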